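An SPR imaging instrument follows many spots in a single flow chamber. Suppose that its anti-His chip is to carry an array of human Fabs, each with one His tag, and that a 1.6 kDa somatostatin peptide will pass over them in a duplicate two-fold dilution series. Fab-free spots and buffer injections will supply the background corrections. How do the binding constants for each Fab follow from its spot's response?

Start with a fixed number of sites, of total capacity Bmax, exposed to peptide at concentration C. The response obeys dy/dt = kon × C × (Bmax − y) − koff × y. Integrating from zero gives

y = Beq × (1 − exp(−kobs × t)),

where Beq is the plateau and kobs = kon × C + koff. This function never decreases.

Yet for some singly His-tagged Fabs on anti-His chips, measured association does turn downward at high antigen concentrations, particularly with small peptides. This is known from conventional flow-cell SPR, and an array with the same attachment should be treated alike. The effect depends on antigen, so subtracting buffer injections leaves it in place. A global 1:1 fit would therefore be applied to a shape it cannot generate.

The equations offer another route. The early rise contains kobs, and the slope of kobs against C is kon. During washout C is zero, so y = y0 × exp(−koff × t) yields koff independently, with a constant added only when the artifact shifts the final baseline.

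For each spot, then, inspect the highest concentrations, fit association only up to the start of any downturn, fit washout separately, and calculate KD = koff/kon.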